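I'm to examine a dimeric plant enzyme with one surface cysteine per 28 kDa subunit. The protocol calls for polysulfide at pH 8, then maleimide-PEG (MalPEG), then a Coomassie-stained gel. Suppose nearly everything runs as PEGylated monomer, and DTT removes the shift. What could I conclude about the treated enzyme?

I'd be judging a molecule by what a reagent made of it, and side reactions can supply the expected signal. A protein whose cysteine is blocked by a disulfide still turns fluorescent after long exposure to maleimide dye, because amines react instead.

My persuasive signal is the shifted monomer. In a bacterial repressor, entirely crosslinked protein can produce it, probably because sulfur bridges break during labeling. I can only suspect that here, but it would make "mostly free persulfide" badly wrong.

So I could claim support for sulfur incorporation, with the earlier form unresolved. To settle that, I'll run an unlabeled, polysulfide-treated aliquot beside the labeled ones, unboiled, on non-reducing SDS-PAGE. Monomer there would support a persulfide or longer chain, while dimer would point to a bridge lost during labeling.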